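A phage display worker who finds no binders after four rounds would naturally suppose that the library has none. According to my reading, rare sugar binders may need about eight, since each round enriches them only a little, possibly through weak binding and slow growth. The general point is that a customary stopping place can hide whatever advances more gradually than the custom assumes.

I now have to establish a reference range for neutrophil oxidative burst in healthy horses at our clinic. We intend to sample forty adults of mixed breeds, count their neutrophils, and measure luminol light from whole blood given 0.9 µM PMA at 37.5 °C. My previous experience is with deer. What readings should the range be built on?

My sense of when this reaction is over comes from another species, and such habits undervalue any slower responder. Minutes here stand in for selection rounds, and the late light for the binders never picked. If I stopped when I do for deer, the range would sit too low and would partly rank horses by speed.

Equine blood under these conditions crests some 50–60 minutes after stimulation, long after the 10–15 typical of deer. The cause is unknown, and there is little information on healthy horses in particular. I will therefore read every 5 minutes through at least 90 minutes, starting with a few animals to see whether their curves descend. If they don't, I will extend the run before calculating any limits for peak or total light per neutrophil.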